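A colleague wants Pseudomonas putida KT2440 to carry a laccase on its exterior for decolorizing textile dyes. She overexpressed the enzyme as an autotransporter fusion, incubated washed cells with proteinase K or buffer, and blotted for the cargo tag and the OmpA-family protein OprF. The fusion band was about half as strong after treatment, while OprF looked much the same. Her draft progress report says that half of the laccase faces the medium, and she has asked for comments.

Reprobe those same samples for a soluble, protease-sensitive periplasmic protein such as SurA, and list exposure as undetermined until that is done. A bulky fusion can damage the envelope enough to admit proteinase K. Anchored proteins may survive this almost untouched while nearly half of the soluble pool is lost, so her blot could look as it does with no laccase outside. Empty-vector cells would miss damage that the fusion causes.

She should calculate treated divided by mock for the fusion, F, and for the soluble marker, S. If they agree within replicate variation, display has not been demonstrated. If F is clearly smaller, display is supported, and 1 − F/S is a rough, unvalidated estimate that assumes equal loss of both proteins inside. A low S calls for a qualitative statement and a repeat with weaker induction.

Any claim also needs immunofluorescence on unpermeabilized cells, with displayed and periplasmic controls. The evidence against anchored markers is limited and comes from E. coli, so comparing OprF with S will show whether it applies here.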